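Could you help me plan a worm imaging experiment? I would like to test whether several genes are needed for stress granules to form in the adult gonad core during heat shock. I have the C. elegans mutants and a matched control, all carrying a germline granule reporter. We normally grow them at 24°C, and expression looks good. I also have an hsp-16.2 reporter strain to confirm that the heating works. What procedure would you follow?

First, move your cultures to 20°C and use only animals that hatch and develop there. Your usual 24°C all but removes large core granules, so controls and defective mutants could look alike. The hsp-16.2 strain would still light up, and oocytes would still form granules.

Next, make sure your marker remains visible. If it silences, change to a TIAR-1 knock-in or CGH-1 immunostaining.

Select well-fed mid-L4 larvae about two days after plating L1s, and let them mature for 18–20 hours at 20°C. Transfer sealed plates with food to a 31°C water bath for three hours, holding back unheated plates. Go directly to the microscope, as the granules dissolve within about four hours.

Grade cores as having large, small or no granules, with cutoffs from heated and unheated pilot animals reared at 20°C. Ignore perinuclear P granules and tally oocytes apart. Most heated controls should have large granules, and almost no unheated ones should.

The temperature advice rests on limited evidence. Adding one control group raised at 24°C will test it in your hands.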